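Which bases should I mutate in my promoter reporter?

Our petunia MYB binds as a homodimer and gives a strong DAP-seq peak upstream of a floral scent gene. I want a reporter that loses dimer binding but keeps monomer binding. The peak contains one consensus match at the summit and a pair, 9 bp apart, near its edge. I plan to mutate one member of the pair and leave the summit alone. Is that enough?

Best answer: Possibly not, because your summit match could be half of a tight dimer site. At gaps of 0–1 bp, the partner half may look nothing like the consensus, hiding even a protein's commonest dimeric site. Before designing mutations, learn full-length dimer matrices with unconstrained halves, preferably from long-insert SELEX on full-length protein. Check their enrichment against shuffled peaks, then change any altered half's informative bases and rescan, looking for a severalfold loss of matches. If a validated matrix fits your summit, mutate its altered half too, and confirm by gel shift that only monomer binding remains.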